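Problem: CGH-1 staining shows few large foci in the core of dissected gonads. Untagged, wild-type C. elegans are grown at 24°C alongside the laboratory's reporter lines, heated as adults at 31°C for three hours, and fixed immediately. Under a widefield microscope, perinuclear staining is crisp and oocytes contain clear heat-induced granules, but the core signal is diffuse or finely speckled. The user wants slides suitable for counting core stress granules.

Slides like these typically arise when worms develop at 24°C, which largely prevents big core granules from forming while sparing the oocyte response. Untagged animals are affected too, and extra antibody cannot reveal structures that never assembled. Repeat the preparation with worms kept fed at 20°C from hatching, leaving the heat treatment unchanged. The great majority should then have large core foci. Do not rely on briefly cooling the existing adults. Support for this fix is limited to one heating regimen, so confirm it by staining both rearing groups together.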